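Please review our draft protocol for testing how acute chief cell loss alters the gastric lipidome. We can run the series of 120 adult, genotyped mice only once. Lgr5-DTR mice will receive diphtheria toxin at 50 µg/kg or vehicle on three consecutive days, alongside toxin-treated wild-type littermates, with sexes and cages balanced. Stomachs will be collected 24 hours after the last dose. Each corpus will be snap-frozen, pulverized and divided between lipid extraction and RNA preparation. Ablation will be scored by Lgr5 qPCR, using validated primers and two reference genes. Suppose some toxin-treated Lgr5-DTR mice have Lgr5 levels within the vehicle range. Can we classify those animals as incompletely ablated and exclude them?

Excluding these animals assumes that bulk Lgr5 mRNA tracks surviving Lgr5-positive cells, and that those cells in turn track the chief cell population. Validated primers and two reference genes make a technical artifact unlikely, while the toxin-treated wild-type littermates cover toxicity unrelated to the receptor. Neither establishes that transcript abundance measures cell number in an injured stomach.

Lgr5 marks only a subset of chief cells, and it is a Wnt target whose expression can rise during repair. Collection falls three days after the first dose, enough time for that response to begin. A mouse could therefore lose many chief cells while surviving or regenerating cells raise Lgr5 enough to bring the total into the vehicle range, although findings on such compensation vary between laboratories. Repeated dosing should kill some newly expressing cells, since they also make the receptor, but those that switch on the locus as the final dose clears could escape. A little antrum in the dissected sample would further blur the signal.

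A normal value could thus mean either failed ablation or substantial ablation with vigorous repair. How often the latter occurs at this time point is uncertain, but proliferation and inflammation both alter lipids, so exclusion could remove the strongest responders and bias the comparison. Adding chief cell transcripts would not fully resolve this, because injured chief cells can downregulate them without dying. Once every corpus is powder, the cells cannot be counted, and the series cannot be repeated.

These mice should not be excluded on Lgr5 qPCR, given the real risk of discarding successfully ablated animals. The collection protocol should change so that, before freezing, a strip from a consistent corpus site that includes the Lgr5-rich lesser curvature is fixed from every mouse. Ablation can then be scored blind as chief cells per gland, using morphology and intrinsic factor staining. All animals should remain in the primary analysis, with that score used in a prespecified secondary analysis of lipid changes against cell loss.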